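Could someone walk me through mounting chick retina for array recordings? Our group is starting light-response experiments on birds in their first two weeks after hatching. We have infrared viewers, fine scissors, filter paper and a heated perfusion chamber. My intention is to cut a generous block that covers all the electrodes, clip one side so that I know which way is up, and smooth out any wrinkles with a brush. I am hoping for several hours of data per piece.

Several hours is realistic, but make the final piece round, leave it unclipped, and exclude anything that has wrinkled. Chick retina is prone to spreading depression, in which a local injury sends depolarisation through the tissue and shuts down light responses far from the damage. Corners tend to set it off, even with magnesium raised. Brushing a fold flat does not undo the injury, so a small clean piece is a better bet than full coverage.

Use your infrared viewers throughout, and dissect in oxygenated Ringer with high magnesium.

1. Get into the eye with as few cuts as you can, halve it along the dorsoventral axis and take out the vitreous.
2. Cut a roughly 4 mm square through all the layers of the central dorsal region, staying clear of the pecten, optic disc and area centralis. This is only your starting slab. Sketch which way it faces.
3. Set it on filter paper, ganglion cells down, and touch the paper to absorbent tissue until the retina flattens and sticks. Remember where it creases.
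4. Strip off the sclera, choroid and pigment epithelium. Return the paper to the bath and free the retina.
5. **Cut 2–3 mm from a part that never creased, smaller if need be, and trim until no corner remains.** A biopsy punch is untested here and might crush the rim.
6. Spoon it across, holding the edge with forceps to stop it swirling. Once it is in the chamber, cut off what you held, following a smooth curve.
7. Position it ganglion cells down with your brush. Draw off the liquid, then drop Ringer on top the moment the tissue is exposed.
8. Give it about 30 minutes to attach, and perfuse at 37 °C with normal-magnesium Ringer.

The case for rounding is practical observation, and its effect has not been separated from those of magnesium and gentle handling. Test each piece with repeated flashes and look out for a creeping milky front. Where one begins usually tells you which corner, fold or grip to fix.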